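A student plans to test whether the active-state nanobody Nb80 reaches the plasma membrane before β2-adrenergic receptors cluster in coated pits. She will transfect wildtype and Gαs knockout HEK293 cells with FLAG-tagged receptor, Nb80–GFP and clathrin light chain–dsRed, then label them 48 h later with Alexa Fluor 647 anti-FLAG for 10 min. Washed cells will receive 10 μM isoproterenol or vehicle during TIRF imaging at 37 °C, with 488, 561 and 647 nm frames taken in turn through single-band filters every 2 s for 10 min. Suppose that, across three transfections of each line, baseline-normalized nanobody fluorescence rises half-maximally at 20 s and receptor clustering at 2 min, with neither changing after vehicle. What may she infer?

TIRF reports fluorophore within roughly 100 nm of the glass, so Nb80–GFP will brighten either when it binds surface receptors or when more cytoplasm enters that layer. Even without binding, isoproterenol could give a rise if cells flattened against the coverslip, and vehicle would not reveal that. However, the obvious route to such a shape change is through Gαs and cAMP, and you see the same rise in the knockout. A Gαs-independent movement with matching timing is much less likely than Nb80 binding its known target.

Bleaching and channel leakage could also distort the curves. Bleaching lowers fluorescence, and to explain the gap it would have to cut short a slow rise so severely that it appeared half complete at 20 s, after only about ten frames. Loss on that scale should be obvious in the vehicle recordings, which are flat. Sequential excitation through single-band filters leaves little leakage, particularly from Alexa Fluor 647 into GFP. Any leaked receptor or clathrin signal would also follow its source's timing, so it could not create a rise well ahead of clustering. Without recruitment, you would expect a flat green trace or one that tracked the later events.

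Finally, Nb80 stabilizes the active receptor and can compete with kinases and arrestin, so high expression could delay clustering. That might stretch the interval, but clustering at 2 min is ordinary for this receptor, and arrestin-dependent capture follows activation anyway. It is unlikely to have produced the order.

You may infer that isoproterenol recruits Nb80 to the plasma membrane before receptors appreciably cluster, with half-times about 100 s apart, and that neither event requires Gαs. Overlap of the receptor puncta with your clathrin channel will identify them as coated pits. Nb80 reports an active receptor conformation, so describe the result as receptor activation preceding clustering, without treating it as a measure of G protein signalling.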